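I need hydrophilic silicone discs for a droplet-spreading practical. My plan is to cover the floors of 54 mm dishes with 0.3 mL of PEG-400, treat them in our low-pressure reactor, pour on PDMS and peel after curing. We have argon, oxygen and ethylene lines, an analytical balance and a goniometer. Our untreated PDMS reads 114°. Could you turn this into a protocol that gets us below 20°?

The essential change is to use much less PEG. Your 0.3 mL would stand about 130 μm deep, and you need 20–30 μm. Plasma forms a buckled skin whose troughs extend some 20–50 μm downward. In shallow liquid they can probably rest on the floor and support the PDMS. Beyond roughly 50 μm, expect an incomplete skin and a hydrophobic disc, however well the liquid covers the dish.

1. Activate each empty dish with Ar/O2 plasma so that PEG wets it, and record its mass.
2. Flood the floor with about 2.3 g of PEG.
3. Tip the opening downward at about 35° and drain under vacuum for 60 minutes. This also degasses the liquid.
4. Reweigh. Depth in micrometres is 10,000 × m/(1.123 × A), with retained mass m in grams and floor area A in cm². For 22.9 cm², aim for about 50–78 mg. PEG on the walls makes the estimate too high. Adjust the draining time until the mass is right.
5. Treat with argon plasma, deposit about 200 nm of ethylene plasma polymer, and treat with argon again. Thinner deposits wet less well, and Ar/O2 alone leaves patches.
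6. Look for a closed, matte skin. If it is clear or cloudy only in places, drain the next dish longer.
7. Cast, cure, peel and rinse. Measure several spots per disc, looking for 0–20°. If you can, confirm PEG by its infrared bands near 2860 and 3100–3650 cm⁻¹.

If a disc reads like your untreated PDMS, revisit depth before altering the plasma. Make the discs within a week of the practical, since wetting weakens over months.

The depth window rests on limited evidence, and floor contact is an inference. Take a few weighed dishes through the whole process in your reactor before making the class set.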